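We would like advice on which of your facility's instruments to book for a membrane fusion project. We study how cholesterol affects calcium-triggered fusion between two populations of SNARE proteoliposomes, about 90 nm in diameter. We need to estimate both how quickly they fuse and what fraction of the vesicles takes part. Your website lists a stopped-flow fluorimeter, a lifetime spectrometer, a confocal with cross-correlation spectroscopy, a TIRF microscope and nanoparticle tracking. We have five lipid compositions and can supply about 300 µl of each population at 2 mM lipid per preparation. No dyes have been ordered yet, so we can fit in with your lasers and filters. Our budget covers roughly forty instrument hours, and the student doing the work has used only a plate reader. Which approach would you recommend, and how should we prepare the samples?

I would book the stopped-flow for rates and the lifetime spectrometer for the participating fraction. Both use the same samples and are manageable for a newcomer. Intensity alone cannot distinguish a few vesicles fusing repeatedly from many fusing once, whereas lifetimes can separate fused from unfused donor vesicles.

1. Label one population with 0.5 mol% Oregon Green 488 DHPE and the other with 1.5 mol% Texas Red DHPE. Confirm the excitation source and filters with us before ordering, aiming for 470 to 490 nm excitation and 520 nm emission.

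2. Start with 25 µM donor lipid and 100 µM acceptor lipid. Your volumes allow several millilitres of reaction per composition. Check size and protein incorporation, since cholesterol can alter both.

3. For rates, preincubate the populations in 0.1 mM EGTA, then mix against calcium to give 0.1 to 1 mM free. Keep preincubation time and temperature fixed, and collect about five shots. This assumes synaptotagmin or another calcium sensor is present.

4. For fractions, record decays before calcium and at the plateau. The loss of long-lifetime amplitude estimates the fraction of donor vesicles that mixed. Calibrate each composition with donor-only and mock-fused vesicles.

5. Make matched batches with the dyes swapped and run both orientations, starting with your lowest and highest cholesterol. SNARE fusion signals can depend strongly on which population carries which probe, notably with soluble synaptotagmin C2AB, possibly through uneven participation or dye transfer without fusion. Report both, and if they disagree, quote neither one nor their average as the overall fraction fused.

6. Include no-calcium and soluble synaptobrevin controls, and aim for three independent preparations.

Allow roughly 6 hours for training and a pilot, 16 for stopped-flow, 12 for lifetimes, 2 for nanoparticle tracking to check sizes and 4 in reserve. Try your plate reader first, because if fusion takes minutes, it can replace the stopped-flow.

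Cross-correlation is the best fallback if the lifetimes will not resolve, although it counts docked pairs too unless combined with FRET. TIRF is better for individual docking-to-fusion delays, but setting it up could consume your budget. Lipid mixing also includes hemifusion, so confirm your key result with a content-mixing assay, again in both orientations.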